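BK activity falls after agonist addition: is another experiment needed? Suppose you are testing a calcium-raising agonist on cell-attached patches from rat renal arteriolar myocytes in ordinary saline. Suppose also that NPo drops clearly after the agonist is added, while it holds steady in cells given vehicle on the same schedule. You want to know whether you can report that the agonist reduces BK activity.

The troublesome result with a calcium-raising agonist is a flat recording. Angiotensin II gives one in these cells, although it strongly inhibits BK channels when ionomycin is holding calcium high. An unchanged trace is therefore a reason to try an ionomycin plateau before deciding that an agonist cannot inhibit the channel.

Here, activity has fallen with the agonist alone. The inhibition has already been detected, so a plateau is unnecessary. The vehicle cells also deal with the ordinary concern that patches might simply be losing activity as the recording goes on.

Finish the usual analysis. Measure NPo, the channel count multiplied by open probability, over comparable windows before and after addition. For each patch, calculate 1 − NPo(after)/NPo(before). Do the same for the vehicle patches at matching times, and compare the two sets of values. State the agonist concentration, bath composition and pipette potential, then report that the agonist reduces BK activity under those conditions.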